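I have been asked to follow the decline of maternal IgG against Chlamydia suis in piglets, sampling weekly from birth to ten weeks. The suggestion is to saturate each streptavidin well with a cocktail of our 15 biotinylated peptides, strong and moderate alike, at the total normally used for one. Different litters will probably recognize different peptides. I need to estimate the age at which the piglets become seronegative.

I could easily date the loss of antibody too early. A cocktail at a fixed total usually reads below a serum's best peptide, so older piglets could test negative while still positive in separate wells. I'll mix only our strongest peptides. Labs have mixed success with this, so I'll compare both formats on about 15 positive sera, including late, faint bleeds and single-peptide reactors. Detection will be identical, with each format's cutoff set from negative pigs at matched specificity. Unless the cocktail keeps those late positives, and does so again in other litters, I'll use separate wells.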